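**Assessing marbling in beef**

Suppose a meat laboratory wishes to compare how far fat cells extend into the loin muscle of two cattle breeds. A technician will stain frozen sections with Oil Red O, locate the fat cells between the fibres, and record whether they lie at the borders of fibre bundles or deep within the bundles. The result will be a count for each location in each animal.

Stain choice needs care when lipid is apportioned within individual fibres. In human muscle, Oil Red O gives the fibre edge a greater share than BODIPY 493/503, which is preferred for such work. The objects counted here, however, lie outside the fibres, so that division cannot affect the result.

Stain fixed cryosections, mount them in an aqueous medium, and identify the large red cells between fibres. Count them by location, divide by the tissue area examined, and compare breeds with the animal as the unit. Oil Red O is the appropriate stain to keep.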